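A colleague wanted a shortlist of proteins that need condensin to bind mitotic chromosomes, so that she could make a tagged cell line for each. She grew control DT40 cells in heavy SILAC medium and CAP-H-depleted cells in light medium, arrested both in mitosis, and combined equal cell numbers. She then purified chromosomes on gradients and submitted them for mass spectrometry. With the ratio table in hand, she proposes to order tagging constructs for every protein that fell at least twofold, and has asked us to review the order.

The order should wait. Chromosomes lacking condensin appear to be fragile, and about half can be lost relative to controls, even in a shared tube. A protein whose binding never changed could therefore meet her cutoff. Rescaling the table to histone H4 may not save it, possibly because contaminants do not follow chromosome yield and become falsely enriched.

She should repeat the isolation with the two cultures kept apart, growing extra depleted cells and pooling about three preparations of each. Before adding SDS, she should measure each pool's DNA concentration, c, with PicoGreen, then combine a volume m/c of each to supply the same DNA mass, m. If all core histones come out near one, she can rank candidates by log2(R_protein/R_H4), where R is light/heavy.

The fragility explanation is an inference from one cell line, so she should check for lower DNA yield per mitotic cell with unchanged micrococcal nuclease ladders. Constructs are best reserved for candidates that recur in independent pools, with imaging of intact cells as the final test.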